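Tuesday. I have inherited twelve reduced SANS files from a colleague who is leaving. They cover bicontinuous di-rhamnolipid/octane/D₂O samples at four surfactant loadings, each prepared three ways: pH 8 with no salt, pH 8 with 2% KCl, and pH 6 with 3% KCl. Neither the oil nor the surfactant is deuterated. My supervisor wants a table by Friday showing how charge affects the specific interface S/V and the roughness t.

I could fit I = Kq⁻⁴exp(−q²t²) to every tail, but I might mistake fitting bias for a charge effect. Those big hydrated heads probably scatter as their own layer, pushing t down and S/V up. I would need contrast variation to establish that cause.

So I'll start with Teubner–Strey peak fits for the period d and correlation length ξ. I'll pin the background independently, since a free one could swallow the excess. After fitting, I'll inspect q⁴exp(q²t²)I against q for flatness, nudging background and t to see whether any shoulder stays. The unsalted four worry me most, because they may have no Porod region.

Then I'll get S/V from πφ(1−φ)K/Q, treating Q = ∫q²I dq identically throughout, with φ as oil/(oil + water) by volume. If (d/2)(S/V)/[φ(1−φ)] lands well over 6–7, I'll suspect inflation. Cross-checking against K/(2πΔρ²) won't help, as it uses the same K.

Flat samples get entries marked "apparent". Samples with stubborn shoulders get only d and ξ. I can't borrow the pH 6 areas for them, because those interfaces really differ.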